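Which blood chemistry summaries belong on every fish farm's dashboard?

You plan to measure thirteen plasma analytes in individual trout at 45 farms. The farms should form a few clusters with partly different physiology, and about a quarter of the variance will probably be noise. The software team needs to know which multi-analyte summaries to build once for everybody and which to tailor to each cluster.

Likely trouble: If you extract components cluster by cluster and match them at a Tucker congruence of .95, you will tailor too much. Perfectly shared components fail that test almost always after varimax, three times in four after Procrustes rotation, and half the time after rotation to maximal congruence.

Cause: Rotation choice is partly responsible. Each fit may also follow its own noise, though that is only a possible explanation.

Fix: Model all farms at once by common and cluster-specific simultaneous component analysis.

First settle the component total, from established physiology if you can. With a known total, the method counts shared components correctly in almost 90% of simulated cases. Leaving it to a scree test lowers that to about 50%. If you must, run that test on models with no common components, as you do for the number of clusters. It often misses weak components, so see whether the second-choice total is easier to interpret.

Standardize each analyte within each farm. Constrain common loadings to be equal throughout, allow specific loadings to differ by cluster, and keep each farm's scores uncorrelated with variance one. Cycle through least-squares updates of scores, loadings and farm assignments until they converge. Start from 25 random partitions plus the all-specific solution's partition, and retain the best fit. Rotate common loadings apart from specific ones.

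Leaving the total and cluster number unchanged, calculate explained variance R(s) for each number of specific components from one upward. Take the s with the largest [R(s)−R(s−1)]/[R(s+1)−R(s)]. This cannot return an endpoint, so view the entire curve with the all-common fit included. For three components or fewer, judge by fit and meaning.

Decision: Similar components sometimes get merged, so a plateau does not prove identity. Build universal summaries from the components still common at the plateau, and tailor the others.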